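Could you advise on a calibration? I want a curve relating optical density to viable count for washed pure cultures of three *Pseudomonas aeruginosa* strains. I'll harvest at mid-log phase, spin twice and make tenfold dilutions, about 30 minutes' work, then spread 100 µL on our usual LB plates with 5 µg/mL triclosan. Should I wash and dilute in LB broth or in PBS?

Your choice of liquid also decides how the cells spend the half hour before meeting an inhibitor. Even a short wait can change living material in ways that last into the next step. Slices of mature brain organoids, for instance, stick to coated glass when fresh but can fail after days afloat, possibly because the cut face heals.

Your washes are the wait, and growth on selective agar is the task that may suffer. Your curve would then assign too few living cells to each density reading.

That is a known problem with PBS. Thirty minutes in it leaves *P. aeruginosa* viable, but can cut colonies on LB-triclosan by roughly a quarter to four fifths, depending on strain. Nobody knows why. Use LB broth for every wash and dilution, working quickly and keeping the tubes cool to limit growth. For three independent cultures of each strain, also plate on plain LB. The ratio of selective to plain counts should be near one.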